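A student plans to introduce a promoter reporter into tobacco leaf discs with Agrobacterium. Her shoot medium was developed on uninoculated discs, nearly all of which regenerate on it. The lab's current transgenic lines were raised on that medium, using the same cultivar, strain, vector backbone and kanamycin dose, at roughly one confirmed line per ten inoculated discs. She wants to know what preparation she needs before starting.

**1. When is good regeneration a poor guide to transgenic recovery?**

It can mislead when a medium has proved itself only on untransformed tissue. Infected cells under selection may need different hormones, and can persist as callus without making shoots. One then screens inoculated explants under selection, comparing different auxins in 0.1 mg/L steps and keeping each combination through shoot formation.

**2. Does she need such a screen?**

She does not. The lab's transgenic lines came from this medium under the conditions she will use, so it is already known to support shoots from transformed cells. A hormone grid would spend months on a settled question.

**3. How should she proceed?**

She should follow the lab protocol, including uninoculated discs on kanamycin to check selection. At a success rate p of 0.1, about 3/p, or 30 discs, gives a 95% chance of at least one line, and 100 discs should average ten. She should confirm rooted plants by transgene PCR, a negative vir PCR and Southern blotting.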